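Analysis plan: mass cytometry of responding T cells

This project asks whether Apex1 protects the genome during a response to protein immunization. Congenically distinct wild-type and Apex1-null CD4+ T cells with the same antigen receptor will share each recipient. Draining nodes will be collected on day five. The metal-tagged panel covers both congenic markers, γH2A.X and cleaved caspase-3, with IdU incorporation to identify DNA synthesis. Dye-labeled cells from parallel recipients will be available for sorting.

We predict that γH2A.X will be higher in wild-type cells. Normal T cell proliferation generates strong replication and repair signaling. Apex1-null cells leave abasic sites largely unincised, divide poorly and die more often. A test requiring increased γH2A.X as proof of damage could therefore dismiss a severe repair defect.

The signaling endpoint will be the null-to-wild-type ratio of untransformed median γH2A.X counts, calculated per recipient and expected to be below one. Naive and activated wild-type references will establish the healthy range. We will repeat the calculation among IdU-positive cells. Loss of the difference would favor reduced cycling, while persistence would make reduced repair signaling more credible.

The damage endpoint will be abasic site density, measured by aldehyde-reactive probe in cells sorted by genotype and division. We will conclude that repair has failed if lesions and cleaved caspase-3 increase, even when γH2A.X decreases.

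Because the supporting evidence is sparse and varies between laboratories, we will check the direction in a pilot and use two-sided tests.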